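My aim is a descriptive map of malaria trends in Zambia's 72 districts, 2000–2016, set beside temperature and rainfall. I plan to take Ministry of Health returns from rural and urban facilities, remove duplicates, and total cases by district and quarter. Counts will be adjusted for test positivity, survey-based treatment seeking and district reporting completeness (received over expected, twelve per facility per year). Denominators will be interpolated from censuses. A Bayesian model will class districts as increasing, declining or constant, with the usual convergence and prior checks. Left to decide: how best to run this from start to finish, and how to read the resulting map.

Because each district is compared with its own past, steady under-counting largely cancels, and the errors that matter are those that drift. The largest candidate is the move from clinical diagnosis to rapid testing. If only half of presumed cases were malaria, that switch alone could halve the count. Your positivity adjustment addresses this, provided you apply it only to untested cases and match it to place and period. Sparse early testing will leave weak trends uncertain, but is less likely to reverse large ones.

Completeness also has to mean the same thing throughout. Check whether the early returns were filed quarterly, since four complete returns scored against twelve would triple those counts. Crediting each return with the months it covers, and expecting reports only while a facility was open, settles that. Missing clinics may be smaller than reporting hospitals, but as a rough example, if a fifth of reports are missing and those are half the size, you overestimate by only 11%.

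Finally, better access brings more cases into the records. Your treatment-seeking adjustment should absorb much of this if it varies over time. A residual drift of 10 to 20% could move a borderline district, but would not explain a doubling or halving.

Your plan is sound for a descriptive map. Harmonise everything to the 72 district boundaries, deduplicate, add confirmed cases to positivity-adjusted untested cases, and divide by completeness and treatment seeking. Model these with a population offset, seasonality and spatial structure, carrying the adjustment uncertainty through. Set the class thresholds beforehand, and flag districts whose class depends on the adjustments or changes when you use only the years from about 2009. Read the map as net change in estimated incidence, remembering that constant can conceal uncertainty or a fall and rebound. Agreement with temperature and rainfall is an association, since nets, spraying and treatment changed too.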